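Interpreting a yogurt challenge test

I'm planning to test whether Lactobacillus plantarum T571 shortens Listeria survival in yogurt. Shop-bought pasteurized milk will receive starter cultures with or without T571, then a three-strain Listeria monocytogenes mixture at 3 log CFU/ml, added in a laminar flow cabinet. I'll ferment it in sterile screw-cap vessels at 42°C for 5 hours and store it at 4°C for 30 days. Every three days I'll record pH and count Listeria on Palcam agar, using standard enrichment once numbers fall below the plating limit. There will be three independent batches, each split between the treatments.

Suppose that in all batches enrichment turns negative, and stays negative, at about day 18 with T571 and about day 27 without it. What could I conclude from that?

The first consideration is whether a negative result reflects loss of Listeria or merely poor recovery. Acid-injured cells can fail to grow on Palcam, so direct counts may understate survival. The endpoint here, however, rests on enrichment, which gives injured cells a better chance to recover and can detect roughly one to a few cells in a 25 g portion. To explain the result, recovery would have to fail selectively in the T571 yogurt over about three successive samplings in every batch. Suppression by T571 carried into the broth is also unlikely to do that, since standard enrichment dilutes the yogurt tenfold in a buffered, selective medium.

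A second consideration is acidity. T571 might lower the pH further, and a modest difference sustained over weeks could account for much of the gap. That would be a way in which the strain works, so it would leave the comparison valid. The pH records will help with interpretation: lower values would point towards acid, while matching curves would suggest another contribution without proving that a bacteriocin is involved. Splitting each batch already accounts for differences in the milk.

The supported conclusion is that adding T571 shortened the survival of recoverable L. monocytogenes in this yogurt by about nine days, from roughly 27 to 18, with each endpoint resolved to the three-day sampling interval. This applies to the tested strain mixture, inoculum and storage conditions. It does not identify the mechanism or show that contaminated yogurt would be safe, since Listeria remained detectable for about two weeks even with T571.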